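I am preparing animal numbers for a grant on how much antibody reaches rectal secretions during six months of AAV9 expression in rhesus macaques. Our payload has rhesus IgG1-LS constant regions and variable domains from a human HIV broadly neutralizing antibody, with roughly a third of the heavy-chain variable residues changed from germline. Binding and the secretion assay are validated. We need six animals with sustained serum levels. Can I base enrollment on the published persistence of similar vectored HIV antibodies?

Most investigators would start from those published rates and enroll extra animals, and that is right for your project.

Such borrowing becomes misleading when the payload is a different kind of antibody. A lightly mutated mouse antibody on rhesus constant regions, for example, may persist without immunosuppression far better than the HIV experience suggests. Your payload is itself a heavily mutated HIV antibody, so it shares the feature associated with anti-drug responses. Rhesus constant regions do not remove that feature.

Take the fraction of animals with sustained expression from the reports that best match your antibody, capsid, promoter, route, and drug regimen. Divide six by that fraction and round up. If you assumed one half, you would enroll twelve to obtain six on average, so use a binomial calculation to add the margin you need. Show a pessimistic case too, since primate estimates are imprecise.

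Consider immunosuppression if it is compatible with your mucosal measurements, and budget for regular assays of serum product and anti-drug antibodies.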